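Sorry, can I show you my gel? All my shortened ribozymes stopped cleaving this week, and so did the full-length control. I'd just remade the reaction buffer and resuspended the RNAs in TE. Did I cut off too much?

Probably not. Your full-length control stopped cleaving too, so something shared by all the reactions has changed, and the shortened versions haven't had a fair test yet. You're welcome to show me the gel, but my first suspect is too little free magnesium.

The new buffer may have missing or overdiluted MgCl2, or the EDTA in your TE may be binding it. Standard TE contains 1 mM EDTA, which removes magnesium about one for one. If RNA makes up a tenth of the reaction, you lose only 0.1 mM, which is negligible at 10 mM magnesium and would point to the buffer. If it makes up half of a reaction at 0.5 mM magnesium, you lose nearly all of it. Check the buffer's pH too, since many small ribozymes slow markedly as it falls.

To separate these, run just the full-length RNA in four tubes: new buffer, new buffer plus an extra 10 mM MgCl2 from a trusted stock, old or borrowed buffer, and a no-magnesium control. If the old buffer is gone, 50 mM Tris pH 7.5 with 10 mM MgCl2 suits most small ribozymes. Use your usual temperature and sample at zero and your normal endpoint. Rescue by extra magnesium means there was too little available, while rescue only by the other buffer suggests a pH or recipe error.

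If nothing cleaves, refold the RNA by heating it to 90 °C for a minute without magnesium, cooling for ten minutes, then adding magnesium. Look at the precursor on your gel as well. A sharp band fits a buffer or folding problem, whereas a smear suggests degradation and calls for fresh RNA and solutions.

Intact stocks in TE are still usable if you add magnesium to cover the EDTA, and using 0.1 mM EDTA for future stocks makes this easier. Once the control works, retest the truncations with a time course, since some may simply be slower.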